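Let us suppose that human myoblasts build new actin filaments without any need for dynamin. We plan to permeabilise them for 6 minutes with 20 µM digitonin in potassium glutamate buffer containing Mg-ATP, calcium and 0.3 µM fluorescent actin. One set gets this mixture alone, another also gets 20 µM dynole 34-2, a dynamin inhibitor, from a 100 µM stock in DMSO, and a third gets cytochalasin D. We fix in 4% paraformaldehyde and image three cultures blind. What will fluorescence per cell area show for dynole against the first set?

Let's start with the dilution. Getting 20 µM from a 100 µM stock means one part in five, so our dynole mixture is 20% DMSO, roughly 2.8 M. The first set has none, and we would normally stay below about 0.5%.

Could six minutes be too short for that to matter? DMSO reaches the cell interior within seconds, and at this level it alters membranes, protein interactions and actin organisation. We should expect it to disturb both the filament ends we label and the cell area we divide by.

We may also dilute the reagents. Barbed ends grow only above roughly 0.1 µM actin, so if adding stock takes us from 0.3 to 0.24 µM, the driving excess falls from 0.2 to 0.14 µM. That alone slows elongation by roughly 30%. Cytochalasin can confirm that the signal reflects assembly, but cannot separate solvent from dynamin effects.

So even with dynamin irrelevant, we should not expect matching fluorescence. The dynole set will probably be lower, falsely suggesting a dynamin requirement, although solvent-driven aggregation or shrinkage could raise it, and only a test will settle the direction. We should use a 20 mM stock and match 0.1% DMSO across all sets. Then we expect dynole to equal the control.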